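A hasty reader of a sludge test takes all the dissolved carbon that vanishes from a polymer solution as eaten by microbes. Oxygen uptake can show far less consumption, probably because fragments also stick to sludge and glass.

Likewise, a cell weighed in liquid can gain mass faster on entering mitosis, which looks like extra biosynthesis. The excess can instead come from swelling, possibly through ion uptake. Both totals get credited to just one contributor.

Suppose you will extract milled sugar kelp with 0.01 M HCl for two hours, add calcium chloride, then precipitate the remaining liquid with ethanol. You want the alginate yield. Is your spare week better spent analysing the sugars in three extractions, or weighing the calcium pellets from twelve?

Weighing counts whatever comes down, and replication cannot remove a contribution present every time.

| Total | Credited to | Also includes |
|---|---|---|
| Carbon lost | Microbes | Probably sticking |
| Mass gained | Biosynthesis | Swelling |
| Pellet weight | Alginate | Other precipitated solids |

Twelve weighings would therefore give a precise overestimate.

Choose the sugars. Such dilute acid releases little alginate, and the pellet can hold more fucose, which marks fucoidan, than mannuronic acid, which marks alginate. Limited evidence puts the overstatement at severalfold, possibly tenfold or more.

Weigh and hydrolyse both precipitates, since alginate can also escape calcium. Measure fucose, mannuronic acid and guluronic acid by anion-exchange chromatography, with a known alginate alongside to correct for recovery. Multiply the two acids' summed mass fractions by 0.907, then by precipitate mass, and divide by dry kelp mass.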